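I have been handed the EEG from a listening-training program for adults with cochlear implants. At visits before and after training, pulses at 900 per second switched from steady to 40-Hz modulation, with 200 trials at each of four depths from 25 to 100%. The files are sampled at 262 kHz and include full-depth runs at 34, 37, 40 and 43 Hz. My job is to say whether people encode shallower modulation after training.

My first thought is to fit change-response amplitude against depth for each visit. But in implant users that response usually disappears below full depth even while modulation is encoded. I would be comparing two curves, each resting on one real point.

The modulated part of those trials offers the 40-Hz steady-state response, which requires locking to the envelope. I will use that, once I know it is neural.

I will take the opposite mastoid against Cz and, before filtering, interpolate from 100 µs before each pulse onset to 900 µs after. Then I will regress unwrapped phase lag in degrees on the four frequencies and divide the slope by 360. I want 30–50 ms. A delay near zero means artifact and an unmeasurable visit.

At each depth I will drop the 5% of segments with the largest swings and test the complex 40-Hz coefficients with Hotelling's T². The shallowest depth with p < 0.05 is only an upper bound on encoding threshold. I must report noise too, because a quieter second recording could masquerade as a training benefit.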